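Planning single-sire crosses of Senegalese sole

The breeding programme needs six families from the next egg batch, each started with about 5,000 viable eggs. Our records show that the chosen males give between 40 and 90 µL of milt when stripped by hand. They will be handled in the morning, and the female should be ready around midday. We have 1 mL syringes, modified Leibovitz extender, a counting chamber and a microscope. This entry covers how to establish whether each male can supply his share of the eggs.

The number of eggs a male can cover depends on how many sperm can still swim at midday, so collect his milt straight into extender. Stripped sole milt almost always contains urine, which appears to activate sperm early. The few minutes spent collecting dry and measuring cost both motility and storage life.

1. Before catching the male, draw 160 µL of extender into the syringe, bring it to the tip and note the reading. This is four times the lowest expected yield.
2. Massage the testes gently and repeatedly, then press along the ducts to move milt towards the pore.
3. Draw in every drop as it emerges and mix gently. Include drops containing urine, since rejecting them wastes usable sperm. Keep the first portion too, which may be the most motile, although the evidence is weak.
4. Now that the sperm are diluted, subtract the preload from the total to find the yield. Check very small totals by pipette in a microtube.
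5. Bring the extender up to four times the yield. A total of 220 µL means 60 µL of milt, so add 80 µL. If you overshoot, record total volume divided by milt volume as the dilution factor.
6. Hold the tube over ice, then at 4°C. Use it early, because motility declines within six hours even so.
7. Just before fertilising, activate 1 µL in about 20 µL of seawater and score at 30 seconds, in triplicate. Reject samples that barely move, however good they look.
8. Count the diluted sample. Motile sperm available equals its volume multiplied by its concentration and motile fraction.
9. Allow roughly 1,600 motile sperm per viable egg, or eight million per family. This guide rests on limited evidence and applies to fresh gametes, so leave a margin and check each family's fertilisation rate.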